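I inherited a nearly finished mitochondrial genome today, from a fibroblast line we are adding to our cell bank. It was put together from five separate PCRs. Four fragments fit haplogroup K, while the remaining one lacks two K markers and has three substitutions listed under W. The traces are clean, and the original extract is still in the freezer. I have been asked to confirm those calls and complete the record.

Mitochondrial DNA does not recombine, so a W stretch inside a K genome suggests two sources. That stretch is probably the stray, but it could be the only piece from our cells. Seeing its variants again would say nothing about where the other four came from.

I'll go back to the extract, amplify that entire fragment plus another that distinguishes K from W, and classify each separately. If both read K, I'll replace the odd fragment completely. If both read W, I'll resequence everything. If they still disagree, I'll investigate contamination or nuclear copies.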